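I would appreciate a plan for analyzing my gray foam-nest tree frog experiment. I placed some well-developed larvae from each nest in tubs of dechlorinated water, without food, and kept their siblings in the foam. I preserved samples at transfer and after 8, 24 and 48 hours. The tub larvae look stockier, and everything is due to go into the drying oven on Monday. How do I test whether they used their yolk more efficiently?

Weighing them straight away could credit yolk with mass that came from the tubs. Unfed larvae can be full of debris and passing feces within two days, while those in foam remain yolk-filled.

Before Monday, photograph every belly in both groups under magnification, opening it if necessary. Note yolk, foreign contents and feces separately. Compute dry tissue gained over dry yolk lost only for collections preceding ingestion. If the advantage arises later, name both feeding and yolk use as possibilities. Whether such feeding adds much growth is still unknown.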